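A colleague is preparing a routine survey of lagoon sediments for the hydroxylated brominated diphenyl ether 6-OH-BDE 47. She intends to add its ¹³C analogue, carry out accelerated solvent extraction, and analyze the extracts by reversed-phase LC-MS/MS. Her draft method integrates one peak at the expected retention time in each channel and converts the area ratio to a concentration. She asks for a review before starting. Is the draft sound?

Run the method as drafted, with one peak per channel and ordinary isotope dilution.

A very similar analysis does call for different integration. In one laboratory's experience with sediment prepared by accelerated solvent extraction, 6'-OH-BDE 100 and its label each give an additional, slightly earlier peak, and the default for that congener is to sum the pair in each channel. Her analyte is 6-OH-BDE 47, for which ordinary isotope dilution works well. Whether the extra peak comes from rearrangement of 6'-OH-BDE 100 or from an isomer in its standards, she is neither measuring that compound nor using those standards.

The procedure is therefore the familiar one.

1. Weigh each dried sediment and add a known amount of labeled 6-OH-BDE 47 before extraction, so that it shares the analyte's subsequent losses.
2. Extract the samples along with the batch's usual blank and spiked control.
3. Prepare calibration standards spanning the expected range, each containing the same amount of label as a sample.
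4. Acquire quantification and confirmation transitions. Identify the native peak by its coelution with the label and its transition ratio.
5. Integrate that peak in the native and labeled channels, and divide the native area by the labeled area.
6. Fit the standards' area ratios against their native-to-label amount ratios, and read each sample's amount ratio from the line.
7. Multiply by the amount of label added, divide by the dry sediment mass, and report the concentration with the routine quality control results.

The draft is approved without changes. She should start the lagoon survey and quantify 6-OH-BDE 47 from the single expected peak.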